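When are identical conditions unfair? An enzyme engineered to digest bacterial walls can appear dead in near-neutral Tris buffer, yet kill in slightly more alkaline Tris. The reason is unknown, and related enzymes can prefer other conditions, so a one-buffer screen can discard a good candidate.

Likewise, creatine phosphate beats a sugar phosphate at powering protein synthesis in desalted yeast extract, but can lose in crude extract, probably because desalting strips out molecules needed to metabolise the sugar. Both screens reward whichever candidate the default happens to suit.

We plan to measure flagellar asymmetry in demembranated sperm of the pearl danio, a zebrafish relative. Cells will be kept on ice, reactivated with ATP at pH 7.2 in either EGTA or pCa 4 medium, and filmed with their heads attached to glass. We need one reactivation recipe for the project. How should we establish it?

One recipe must again serve two candidates, the calcium-free and calcium-treated flagella, with ATP in place of the buffer or the desalting. A level chosen for lively controls could immobilise the treated cells, and we would wrongly record arrest by calcium alone.

In zebrafish, by an unknown mechanism, higher ATP gives faster beats from fewer sperm, and 150–200 µM can abolish beating at pCa 4. In pearl danios this is only a suspicion, since other species often tolerate millimolar ATP. Settle it as follows.

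1. Fix ADP at 50 µM to limit scatter in frequency.
2. Test 50, 100, 150 and 200 µM ATP in both media, going higher if reactivation holds up.
3. Score the fraction beating separately from frequency.
4. Select the level with the most steadily beating cells at pCa 4, even if they are slow, and use it throughout.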